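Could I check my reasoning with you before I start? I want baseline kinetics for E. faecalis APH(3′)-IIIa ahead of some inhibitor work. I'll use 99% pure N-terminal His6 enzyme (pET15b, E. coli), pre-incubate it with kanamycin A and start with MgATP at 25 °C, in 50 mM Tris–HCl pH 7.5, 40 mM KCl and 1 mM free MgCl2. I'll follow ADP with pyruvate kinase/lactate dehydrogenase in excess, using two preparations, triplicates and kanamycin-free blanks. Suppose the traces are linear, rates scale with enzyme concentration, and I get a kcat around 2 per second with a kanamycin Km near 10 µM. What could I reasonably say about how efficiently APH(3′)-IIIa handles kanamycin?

Picture the enzyme waiting with kanamycin in mild buffer at 25 °C. Without ATP it cannot consume the antibiotic, and it has little reason to deteriorate. When MgATP arrives, it transfers phosphate, releases products and repeats about twice a second. Any effect of meeting kanamycin first should vanish within a few turnovers, well before you measure a slope.

Could it stall on its own ADP, or outrun the reporter? Pyruvate kinase has the potassium and magnesium it needs to recycle ADP promptly, and linear traces that scale with enzyme argue against either problem. The enzyme might occasionally transfer phosphate to water, but that would need to be a sizeable fraction of turnover to matter, and your kanamycin-free blanks estimate that background.

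Provided MgATP is near saturation and your kanamycin concentrations bracket the Km, you can report a kcat/Km of about 2 × 10⁵ M⁻¹ s⁻¹ under these conditions. That describes a reasonably efficient enzyme, half-saturated at low micromolar kanamycin, with modest turnover and an efficiency well below the diffusion limit. It is a sound baseline for your inhibitor work. Just remember that Km is not a binding constant, and kcat covers the whole cycle, including ADP release.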